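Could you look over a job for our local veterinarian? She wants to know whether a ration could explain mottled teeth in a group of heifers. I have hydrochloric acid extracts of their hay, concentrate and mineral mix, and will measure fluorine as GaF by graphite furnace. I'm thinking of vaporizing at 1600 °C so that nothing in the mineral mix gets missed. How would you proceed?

Vaporize all three at about 1300 °C. You won't detect more at 1600 °C, and you could wrongly clear or blame the ration. With simple 0.1 mg/L fluoride solutions, that heat makes 200 mg/L calcium, harmless at 1300 °C, hide about a fifth of the fluorine, while phosphate exaggerates it more.

Acid suppression and some phosphate bias will persist. Dilute toward 0.1 mg/L fluoride and use standard addition for sensitivity differences, checking spectra for the overlap it can't fix. Then weight each feed's result by the amount eaten, and send her the daily intake.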